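When does a control become a treatment? In narcoleptic mice, implanting a brainstem cannula and infusing drug-free vehicle can almost eliminate cataplexy-like episodes. Stress may be responsible, although this is unresolved. With so few episodes remaining, even a good suppressant has little chance to show its worth.

In infected mice, the solvents DMSO and polyethylene glycol can reduce bacterial growth and inflammation unaided. A drug dissolved in them is then judged against animals that are already partly treated. Both comparisons understate an effect because the control produces some of it.

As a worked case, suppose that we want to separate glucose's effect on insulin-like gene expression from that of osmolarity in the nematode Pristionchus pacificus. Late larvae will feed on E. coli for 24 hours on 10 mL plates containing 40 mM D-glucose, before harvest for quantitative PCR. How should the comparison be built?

Matching osmolarity means adding another substance, whose own activity will be deducted from the result. The obvious candidate, unmetabolized L-glucose, occupies the position of the two vehicles. In C. elegans it lowers a neuronal insulin reporter, as D-glucose does and sorbitol does not. Should Pristionchus behave similarly, which needs testing, a glucose response would be misclassified as osmotic.

L-glucose is therefore insufficient alone, although worth retaining as a test of metabolism. Prepare four sets of plates with 400 µL of water or of 1 M D-glucose, L-glucose or sorbitol. Assuming that effects add, sorbitol minus water estimates the osmotic component, L-glucose minus sorbitol the shared glucose component, and D minus L the remainder. Report each with a confidence interval.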